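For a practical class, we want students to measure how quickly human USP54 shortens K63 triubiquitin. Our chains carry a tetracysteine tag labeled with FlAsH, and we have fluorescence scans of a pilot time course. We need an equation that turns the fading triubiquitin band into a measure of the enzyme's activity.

Well below KM, chains disappear in proportion to their concentration, so the fraction remaining is exp(−k_obs·t), where k_obs = (kcat/KM)[E].

FlAsH impairs USP54, so your scans instead give k_obs = a(kcat/KM)[E], with an unknown factor a below one. Raising [E] speeds cleavage but cannot separate a from kcat/KM, so activity still reads low.

Therefore, rebuild the chains with TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin. Before optimizing [E], digest labeled and unlabeled chains identically and quantify both by Coomassie. Matching rates indicate that a is now near one.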